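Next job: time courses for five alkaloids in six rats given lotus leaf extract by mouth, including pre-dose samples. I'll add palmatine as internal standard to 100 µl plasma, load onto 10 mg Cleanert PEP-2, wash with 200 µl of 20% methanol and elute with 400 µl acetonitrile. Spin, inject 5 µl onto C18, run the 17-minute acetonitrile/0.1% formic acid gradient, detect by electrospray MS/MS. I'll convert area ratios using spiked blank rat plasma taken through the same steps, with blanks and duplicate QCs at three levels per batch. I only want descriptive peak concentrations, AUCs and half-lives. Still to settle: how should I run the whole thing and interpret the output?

The main analytical question is whether an alkaloid gives the same area ratio in a study sample as in a standard. Phospholipids surviving extraction can alter ionisation, and palmatine will not correct this exactly if it elutes elsewhere. However, standards extracted from rat plasma already incorporate the typical suppression and recovery. Only differences between plasmas remain, and these would need to reach tens of percent to change a descriptive profile materially. With solid-phase clean-up, a 5 µl injection and a 17-minute gradient, that is unlikely. Spiking several individual blank plasmas provides a simple check.

The extract could also supply interfering isomers or metabolites, which pre-dose plasma would not reveal. Conjugates generally elute earlier than their parents, and this gradient offers reasonable separation. Matching retention times and qualifier ion ratios should suffice, with one post-dose pool extracted without palmatine to confirm that its channel is empty.

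The plan is sound as it stands. A reasonable schedule is pre-dose, then 0.25, 0.5, 1, 2, 4, 8, 12 and 24 hours, within blood-volume limits. Separate and freeze plasma promptly. Add palmatine, condition the sorbent with methanol and water, extract as planned and keep eluates capped. Run each rat's series within one batch, with QCs interspersed and a blank after the top standard. Use weighted calibration, accepting standards within 15% (20% at the quantification limit) and requiring four of six QCs within 15%, including one at each level. For each rat, read peak concentration and time directly, calculate trapezoidal AUC, and obtain half-life as 0.693 divided by the terminal rate constant, using at least three quantifiable declining points. Flag poorly defined tails and extrapolated areas above about 20%. Summarise across rats as exposure to unconjugated alkaloids after this extract, calling half-lives apparent because continuing absorption may shape the decline.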